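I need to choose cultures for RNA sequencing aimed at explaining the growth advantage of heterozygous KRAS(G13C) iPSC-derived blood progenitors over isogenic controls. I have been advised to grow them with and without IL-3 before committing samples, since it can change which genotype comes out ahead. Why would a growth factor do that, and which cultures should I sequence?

The cause is unsettled, but the pattern is that mutants cycle more and die less than controls in SCF/FLT3L, and yield fewer cells than controls with IL-3. Mutant KRAS may compensate for weak stimulation yet disrupt signaling under IL-3, or your mutant sort may contain fewer strong IL-3 responders. Labs disagree on the outcome, so measure live counts, EdU uptake and Annexin V/7-AAD in both media across three differentiations, banking RNA alongside. Expect the advantage in SCF/FLT3L. Sequence both conditions, analyze them separately, and seek your mechanism where your mutants actually lead.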